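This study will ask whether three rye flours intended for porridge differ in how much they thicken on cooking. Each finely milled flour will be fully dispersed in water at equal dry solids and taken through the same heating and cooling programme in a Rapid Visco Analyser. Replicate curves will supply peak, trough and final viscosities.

We will read the curves directly, comparing mean peak, trough and final viscosities against the variation between replicates.

Mixing is a concern when chewed cereal foods undergo simulated gastric digestion in this instrument. There the paddle drags the bolus around the smooth cup, a behaviour reported only in passing, and thin wall baffles are a workable remedy. Our flours enter as dispersed slurries, with no bolus to drag, so baffles would change the geometry needlessly. All runs will use the standard paddle and unmodified cup.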